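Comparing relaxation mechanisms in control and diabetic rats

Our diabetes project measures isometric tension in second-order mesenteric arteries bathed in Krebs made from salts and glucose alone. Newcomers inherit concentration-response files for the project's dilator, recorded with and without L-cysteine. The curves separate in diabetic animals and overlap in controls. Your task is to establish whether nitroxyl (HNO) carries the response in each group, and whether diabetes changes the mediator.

1. Mark the inherited control result as inconclusive and document its buffer. Without a chelator, cysteine may barely affect even Angeli's salt, a known HNO donor, in healthy arteries while shifting it severalfold in diabetic ones. The files thus cannot establish a switch of mediator, though the clear diabetic inhibition still stands.

2. Repeat with roughly 26 µM EDTA in every reservoir. This matters most, because it restores inhibition in healthy arteries. Using plenty of cysteine shortly before dosing offers no such protection. Copper-driven oxidation of HNO to nitric oxide (NO) is the probable cause but has not been demonstrated.

3. Run the dilator and Angeli's salt side by side, pairing untreated segments with segments given 3 mM cysteine five minutes earlier. Angeli's salt reveals whether your EDTA is sufficient. Support for the remedy is limited to one donor in this vessel, and metal contamination varies.

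4. Do this in both control and diabetic rats, because neither group validates the other.

5. Probe for NO by preincubating other segments for 15 minutes with 100 µM hydroxocobalamin, which should make DEA/NO about four to eight times less potent. Lack of effect on the dilator is no assurance that cysteine works. Avoid relying on ODQ, since both mediators act through guanylate cyclase.

6. Fit complete curves, since inhibition may appear as lower potency or as a smaller maximum. Use ΔpEC50 = pEC50 without scavenger − pEC50 with scavenger, and fold shift = 10^ΔpEC50. Attach confidence intervals to ΔpEC50 and to the difference in maxima.

7. Reach a verdict for each group. When neither agent is inhibited, the run has failed. When only Angeli's salt is, extracellular HNO is unlikely. When both are, write "supports HNO involvement", since cysteine also blunts some other dilators, such as Na2S and GYY4137.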